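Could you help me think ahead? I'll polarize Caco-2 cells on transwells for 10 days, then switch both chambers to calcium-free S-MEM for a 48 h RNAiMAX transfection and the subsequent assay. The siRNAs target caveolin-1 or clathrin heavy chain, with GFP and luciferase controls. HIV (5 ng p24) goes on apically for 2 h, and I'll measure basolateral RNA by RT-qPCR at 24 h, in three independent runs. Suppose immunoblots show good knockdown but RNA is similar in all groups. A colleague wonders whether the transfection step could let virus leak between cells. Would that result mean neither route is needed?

No. Similar RNA levels would tell you little about either route, because the monolayers will almost certainly be leaky before the virus goes on. Your colleague is right to suspect leakage, but the main cause would be the calcium-free medium.

RNAiMAX at ordinary doses is usually tolerated reasonably well, and alone it would call only for a routine barrier check. Removing calcium is much more drastic. E-cadherin needs extracellular calcium to hold neighbouring cells together, and when those contacts fail, tight junctions come apart too. With calcium absent from both chambers, resistance typically collapses within minutes to hours. After 48 hours, expect open junctions, lost polarity and probably some rounded or detached cells. Since the assay stays in the same medium, they never get a chance to reseal.

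Virus could then pass between cells without using caveolin or clathrin. Transcytosis normally carries only a small fraction of the input, so this leak could easily swamp it. The GFP and luciferase controls would be just as leaky, giving similar RNA in every group even if one route were essential in an intact epithelium. The immunoblots would confirm only that the proteins were depleted, and three runs would reproduce the same leak.

Keep the cells in medium with normal calcium, roughly 1.8 mM. If knockdown is poor in polarised cells, try transfecting at seeding or using inducible shRNA, and confirm depletion on the assay day. If you need a low-calcium step for delivery, keep it short and restore calcium until resistance recovers. Measure resistance and fluorescent dextran flux in every group, including untransfected and reagent-only wells, which will also settle the lipid question. Only with a tight barrier would unchanged transport suggest that neither protein is individually required.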